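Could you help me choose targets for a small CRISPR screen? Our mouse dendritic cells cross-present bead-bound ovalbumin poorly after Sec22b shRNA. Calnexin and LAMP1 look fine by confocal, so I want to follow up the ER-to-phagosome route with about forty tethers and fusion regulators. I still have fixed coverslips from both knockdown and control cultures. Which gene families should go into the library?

Use those coverslips before ordering guides. Sec22b shRNA can nearly erase storage endosomes carrying insulin-regulated aminopeptidase (IRAP) and syntaxin 6 while sparing ER and lysosome staining. IRAP deficiency itself speeds phagosome maturation and weakens cross-presentation, so your library could target the wrong route.

Co-stain each marker with Sec22b, collect unsaturated stacks at identical settings, and plot its mean intensity against remaining Sec22b, cell by cell. If both fall with Sec22b, include storage endosome genes. Evidence for this loss involves just one hairpin, so confirm rescue with shRNA-resistant Sec22b before screening. If both hold steady, keep your ER focus.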